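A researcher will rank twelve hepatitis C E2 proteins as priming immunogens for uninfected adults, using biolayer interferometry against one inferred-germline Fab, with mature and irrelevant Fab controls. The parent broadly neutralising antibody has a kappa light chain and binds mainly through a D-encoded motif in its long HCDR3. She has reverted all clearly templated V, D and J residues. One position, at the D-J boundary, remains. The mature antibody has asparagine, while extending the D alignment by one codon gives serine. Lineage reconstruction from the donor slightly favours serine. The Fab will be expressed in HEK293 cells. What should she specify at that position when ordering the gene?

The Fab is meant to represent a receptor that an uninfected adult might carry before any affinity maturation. Does her evidence say what such adults carry at this position? Asparagine comes from one matured antibody, and serine is an estimate of that antibody's ancestor. Other people's B cells trim D and J and add nucleotides independently, so their usual residue at the boundary may be a third one altogether. Since binding depends on this loop, an unrepresentative junction could make a poor primer look adequate or change the ranking.

The useful evidence is therefore in deep heavy-chain repertoires from several unexposed donors. She should search their long HCDR3s for the same D motif and J-encoded ending at the same spacing, leaving the disputed position and the V-D junction free. Counting each clonotype once per donor will keep expanded clones from deciding the tally.

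She should order whichever amino acid is most frequent there, whether or not it favours binding. If matches are sparse or nearly tied, she should report the choice as uncertain.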